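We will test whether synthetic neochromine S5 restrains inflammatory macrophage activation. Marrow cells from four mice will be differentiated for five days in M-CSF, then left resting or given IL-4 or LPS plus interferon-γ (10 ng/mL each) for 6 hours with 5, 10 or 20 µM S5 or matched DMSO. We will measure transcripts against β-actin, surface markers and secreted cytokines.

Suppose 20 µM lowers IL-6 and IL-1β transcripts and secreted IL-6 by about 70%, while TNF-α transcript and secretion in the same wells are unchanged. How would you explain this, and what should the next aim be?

Cytokine secretion and β-actin-normalized transcripts are reliable when wells contain similar numbers of living, responsive macrophages. A new compound could break that assumption by killing cells. To explain a 70% fall in secreted IL-6, however, roughly that share of the cells would need to be lost or disabled, which should also reduce TNF-α. Early TNF-α release could precede late damage, but its transcript is also preserved at six hours, and simple cell loss would not selectively lower two normalized transcripts. A shift in β-actin would likewise move all three transcripts together and could not explain the secreted protein.

The method also assumes that the stimulus reaches competent cells. Five days in M-CSF ordinarily yields LPS-responsive macrophages, and preserved TNF-α induction argues against substantial LPS neutralization or receptor blockade. A saturated TNF-α immunoassay could hide a decrease, but would not account for the unchanged transcript.

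The best explanation is therefore selective inhibition of part of the inflammatory programme. TNF-α is induced rapidly from a poised gene, whereas IL-6 and sustained IL-1β expression depend more on additional inputs, including IκBζ, C/EBP factors, STAT signalling and metabolic changes. S5 probably spares initial TLR4 and NF-κB activation while weakening one of these inputs. The result does not establish general suppression or conversion to an IL-4-like state.

The next aim should be to locate that selective step. A time course comparing LPS alone with LPS plus interferon-γ should measure IκBζ induction, STAT1 and STAT3 phosphorylation, and nascent Il6 and Il1b transcripts, with early p65 nuclear entry expected to remain intact. Adding S5 after stimulation would test for a later action, and a routine viability measurement can accompany the work.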